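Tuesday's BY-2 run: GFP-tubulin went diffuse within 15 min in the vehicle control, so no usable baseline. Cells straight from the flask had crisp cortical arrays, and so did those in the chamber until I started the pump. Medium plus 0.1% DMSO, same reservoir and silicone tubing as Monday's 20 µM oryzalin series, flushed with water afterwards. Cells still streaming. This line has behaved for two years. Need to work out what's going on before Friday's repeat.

My best bet is oryzalin left over from Monday. It partitions into silicone, survives a water flush and leaches back out, and well under 1 µM can disrupt the arrays. Continued streaming fits, since that runs on actin. Crisp arrays before pumping clear the line and the mounting.

Less likely, the medium or DMSO picked up oryzalin, in which case I need fresh stocks. Last comes shear or pressure from the pump, which would call for slower flow. Clean 0.1% DMSO shouldn't do this.

To separate these before Friday, I'll leave fresh medium in the old reservoir and tubing for 30 minutes and collect it. Then I'll treat cells on slides, without flow, with that effluent, Tuesday's unused medium plus DMSO, or entirely fresh medium plus DMSO, and image at 15 and 30 minutes. If only the effluent strips the arrays, it's carryover. If Tuesday's medium does, it's the stocks. If none does, I'll test flow through new tubing.

For Friday, I'll replace the tubing, connectors and reservoir, plus any gasket that saw drug, and keep separate labelled sets for vehicle and oryzalin, ideally glass and PTFE with minimal pump tubing. I'll run vehicle first and require 30 minutes of stable arrays under flow. If the parts don't arrive, I can exchange medium by pipette in poly-L-lysine-coated glass-bottom dishes.

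Monday's series needs another look too, since the tubing may have altered the delivered doses and slowed any washout.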